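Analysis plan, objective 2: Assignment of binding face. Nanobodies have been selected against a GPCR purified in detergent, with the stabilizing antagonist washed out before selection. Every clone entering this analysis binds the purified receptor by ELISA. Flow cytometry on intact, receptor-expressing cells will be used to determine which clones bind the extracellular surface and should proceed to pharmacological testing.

Screen each clone separately with vehicle, the exact purification antagonist, an agonist, and at least two other antagonists before assigning a face. Some extracellular binders need a specific drug in the pocket, even after selection on washed receptor, so vehicle alone would miss them. Ligands will be held near 99% occupancy, about 100 times Kd, from preincubation through washes and acquisition. Fivefold signal over ligand-matched, receptor-negative cells in any condition will count as an extracellular hit. Clones negative everywhere will be reported as unassigned, pending staining of permeabilized cells.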